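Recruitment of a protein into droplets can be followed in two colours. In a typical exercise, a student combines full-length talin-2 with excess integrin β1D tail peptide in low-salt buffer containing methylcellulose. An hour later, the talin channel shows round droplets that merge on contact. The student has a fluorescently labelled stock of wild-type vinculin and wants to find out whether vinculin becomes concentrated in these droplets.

Most people would simply add the labelled wild-type protein and image it, and here that is correct. Vinculin needs both head–tail contacts disrupted, through N773A/E775A plus K944Q/R945Q/K1061Q, when it must condense closed talin-2 without help. In this mixture the integrin peptide has already opened and condensed talin, and such droplets recruit unmodified vinculin. Add the stock with as little extra salt as possible, image samples of equal age, and divide the background-corrected vinculin signal inside droplets by that outside. Include a sample without vinculin to check for bleed-through.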